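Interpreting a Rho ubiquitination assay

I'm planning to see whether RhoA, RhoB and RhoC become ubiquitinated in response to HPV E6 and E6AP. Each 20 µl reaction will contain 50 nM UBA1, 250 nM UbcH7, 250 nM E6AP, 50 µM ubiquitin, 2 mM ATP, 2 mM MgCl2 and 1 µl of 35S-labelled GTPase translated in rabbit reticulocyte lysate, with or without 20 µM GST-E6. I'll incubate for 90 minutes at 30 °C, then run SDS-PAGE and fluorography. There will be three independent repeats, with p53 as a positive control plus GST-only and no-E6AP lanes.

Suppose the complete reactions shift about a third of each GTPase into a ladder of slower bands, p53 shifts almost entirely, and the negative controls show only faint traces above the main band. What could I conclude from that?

Because only the translated protein is labelled, the ladders represent modified GTPase rather than self-ubiquitinated E6AP. Their dependence on both E6 and E6AP makes ubiquitination much the likeliest explanation, and p53 shows that the system is working.

The lysate does bring along other proteins. Its own ligases would have to produce a substantial ladder to mislead you, but it makes up only 5% of the reaction, and your controls show just traces. A lysate protein could also bridge Rho to the ligase. That isn't excluded, but the modification would still be a response to E6 and E6AP, which is your question. You would need purified GTPases only to claim direct recognition.

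E6 at 20 µM for 90 minutes is also a generous condition that could reveal weak substrates. That limits extrapolation to cells, but doesn't undermine a one-third conversion over faint backgrounds.

You could conclude that RhoA, RhoB and RhoC are each ubiquitinated in an E6- and E6AP-dependent manner in this in vitro system, less efficiently than p53. The three look similar at this endpoint, while direct binding, chain linkage and degradation in cells remain separate questions.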